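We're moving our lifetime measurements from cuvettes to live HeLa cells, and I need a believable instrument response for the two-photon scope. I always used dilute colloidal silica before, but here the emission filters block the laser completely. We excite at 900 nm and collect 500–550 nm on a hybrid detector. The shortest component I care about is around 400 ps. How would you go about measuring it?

I'd use second-harmonic generation from urea crystals, which is effectively instantaneous. With 900 nm excitation it appears at 450 nm, so temporarily replace your bandpass with one that passes 450 nm, and check that the dichroic sends it to the same detector. Leave the laser-blocking filter in. Hybrid detectors change their response very little between blue and green, so the result should transfer well.

Dry a drop of concentrated urea solution on the same kind of coverslip you use for cells. Start at a milliwatt or less, because the signal can trip the detector's overload protection, and scan a small field. Keep the objective, detector gain, discriminator and timing settings as for imaging. Stay below about 1% of the laser repetition rate, collect at least 10,000 counts in the peak, and subtract the background. Use bins of about 25 ps or finer. Expect a width of roughly 100 to 150 ps for a typical GaAsP hybrid, which is comfortable for a 400 ps component. KDP crystals or collagen also work.

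If you can't change the filter, dried gold nanorods give broad, very fast luminescence that passes through your existing one, though they need low power to avoid melting. Alternatively, tune to about 1040 nm to put the urea signal at 520 nm. Retuning can shift the timing relative to the sync, so you would need to fit that offset.

Validate the response on fluorescein at pH 9 or above, which should give about 4.0 ns with flat residuals across the rising edge. Erythrosin B in methanol, at about 0.47 ns, is a good test near your shortest component, although you will only catch the blue side of its emission. Determine any time shift on these standards and hold it fixed for the cells, since a floating shift trades off against short lifetimes. Repeat the measurement each session, and image unlabelled HeLa cells too, because their autofluorescence has subnanosecond components.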